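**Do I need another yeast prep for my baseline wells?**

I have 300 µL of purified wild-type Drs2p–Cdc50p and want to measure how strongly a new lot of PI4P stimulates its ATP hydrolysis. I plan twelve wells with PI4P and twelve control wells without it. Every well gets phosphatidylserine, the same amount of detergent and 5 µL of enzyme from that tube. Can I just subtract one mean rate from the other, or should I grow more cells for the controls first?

**Best answer**

Go ahead and subtract. Your 24 wells use 120 µL, so you have plenty.

Control material becomes a supply problem when it comes from a separate strain with the phosphorylated aspartate mutated. Drs2p D560N is expressed poorly, and its Cdc50p is scarce as well. A quiet well might then just contain less complex and less of whatever purifies along with it. Anyone who needs an inactive Drs2p is better served by E342Q, which gives normal yields.

Your control wells, however, all come from the same wild-type tube as your test wells. There is no mutation to alter expression, and both sets receive identical amounts of Drs2p, Cdc50p and any stray ATPase.

Mix the tube gently, dispense it, and measure rates over the linear part of the reaction. Then calculate:

stimulated activity = mean rate with PI4P − mean rate without PI4P

Divide by the mass of Drs2p per well if you want a specific activity. Report the baseline separately, since it may include contaminant activity even if your preparation looks pure.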